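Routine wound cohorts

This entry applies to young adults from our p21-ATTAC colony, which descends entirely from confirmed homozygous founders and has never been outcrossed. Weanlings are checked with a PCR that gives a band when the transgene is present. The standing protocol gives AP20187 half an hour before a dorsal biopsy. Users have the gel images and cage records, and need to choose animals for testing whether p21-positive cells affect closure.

1. Accept any healthy, band-positive animal. A band is insufficient in colonies that produce heterozygotes, where a single dose may fail to delay healing, probably for lack of caspase. Those colonies need zygosity testing and homozygous breeding. Ours can pass on only two copies, so no additional assay or cross is needed.

2. Randomize littermates to vehicle or 2 mg/kg AP20187, and include treated wild types. These reveal any effect of the compound that is unrelated to the transgene.

3. Keep the standing injection time. Existing mRNA supplies p21 protein at the wound margin from about 90 minutes, and the schedule already covers this early response.

4. Photograph daily and divide each area by its day 0 value. Compare groups chiefly on days 1–3, when these cells contribute most.

5. Collect the usual 24-hour sections and stain for p21 protein. Score each skin layer separately, because keratinocytes may persist while dermal cells disappear. Not every laboratory sees the same outcome, so check depletion in your own cohort and attribute effects only to populations that declined.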